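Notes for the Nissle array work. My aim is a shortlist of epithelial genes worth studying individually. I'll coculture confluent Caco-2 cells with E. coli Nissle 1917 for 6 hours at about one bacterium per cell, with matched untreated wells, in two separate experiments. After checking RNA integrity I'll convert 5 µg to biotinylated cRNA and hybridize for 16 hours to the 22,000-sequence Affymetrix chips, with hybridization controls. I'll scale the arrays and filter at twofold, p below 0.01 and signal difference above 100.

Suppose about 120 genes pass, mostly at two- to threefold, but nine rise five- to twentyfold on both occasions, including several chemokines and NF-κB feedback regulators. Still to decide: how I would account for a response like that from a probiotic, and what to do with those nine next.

If I were a Caco-2 cell, I would have no way of recognising a probiotic. I would meet a flagellated E. coli, with little mucus between us. Flagellin would probably engage TLR5, NF-κB would enter my nucleus within the hour, and I would transcribe chemokines along with feedback inhibitors.

Meanwhile the bacteria would multiply. Without antibiotics, one per cell could become roughly hundreds to thousands by six hours, so the stimulus would keep building. Could I just be seeing acidified, starved cells? That may contribute to some of the twofold changes, but it would have to be severe to dominate, and I would then expect stress and hypoxia genes to lead. A repeated five- to twentyfold rise in chemokines and their feedback regulators fits active bacterial sensing much better.

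I would therefore read this as a real innate NF-κB response, entirely compatible with a probiotic, though not necessarily unique to Nissle or evidence of benefit. I'll take the nine forward, confirming them by qPCR over a time course in fresh cocultures and measuring secreted chemokines by ELISA. I'll record final bacterial counts, pH and viability, and include a commensal E. coli and a flagellin-deficient Nissle to test specificity and the likely trigger.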